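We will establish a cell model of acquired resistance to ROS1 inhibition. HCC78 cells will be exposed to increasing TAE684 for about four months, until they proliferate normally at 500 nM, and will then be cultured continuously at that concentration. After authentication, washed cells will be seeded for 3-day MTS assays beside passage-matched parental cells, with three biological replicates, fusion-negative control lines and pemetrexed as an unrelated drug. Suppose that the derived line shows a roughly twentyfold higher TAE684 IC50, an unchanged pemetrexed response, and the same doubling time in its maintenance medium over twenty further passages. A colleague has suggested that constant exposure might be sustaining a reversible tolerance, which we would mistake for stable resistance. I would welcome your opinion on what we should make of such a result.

I start with what differs between the two lines at seeding, besides resistance. Passage is matched, but only one has just come out of TAE684. Could retained drug distort the comparison? After washing and dilution, I would expect little, and extra inhibitor should generally make cells look more sensitive. It could flatten the curve by suppressing the untreated reference wells, but hardly in cells that already grow normally at 500 nM.

Growth rate also need not cancel on normalisation, because slow cells can look resistant in a three-day assay. Here, though, proliferation is normal, and the response to pemetrexed, which depends strongly on division, is unchanged. I cannot see that producing a twentyfold shift.

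Then I come to your colleague's suggestion. Classical drug-tolerant persisters survive by dividing slowly or not at all. To explain this result, tolerance would have to support full-speed growth through twenty passages, at which point it is functionally acquired resistance. That resistance might be non-genetic and might fade without drug, since passages in maintenance medium cannot test this. But fading would not undermine a model that is kept under continuous selection.

I would therefore accept this as acquired, roughly twentyfold TAE684 resistance, stable under the maintenance conditions and without evidence of general drug insensitivity. I would move on to ROS1 kinase-domain sequencing, phospho-ROS1 and bypass signalling such as EGFR. Several weeks of withdrawal followed by retesting is needed only if you also want to claim that resistance persists without drug.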